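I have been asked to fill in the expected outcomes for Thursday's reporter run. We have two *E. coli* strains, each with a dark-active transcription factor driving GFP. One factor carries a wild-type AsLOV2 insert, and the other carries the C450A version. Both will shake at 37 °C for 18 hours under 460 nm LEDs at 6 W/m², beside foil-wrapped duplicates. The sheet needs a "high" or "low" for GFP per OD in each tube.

I should enter "low" for both illuminated strains and "high" for the wrapped tubes. Losing the adduct-forming cysteine tempts me to call C450A blind, but hours of blue light can still switch it, probably through flavin photoreduction. Our dose is 6 W/m² × 64,800 s, about 390 kJ/m², and roughly 350 can suffice despite shaking. I'll pencil in at least tenfold repression, an estimate borrowed from the heat response. The evidence covers few constructs, so I'll request shorter exposures alongside ours before anyone calls this strain an unresponsive control.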